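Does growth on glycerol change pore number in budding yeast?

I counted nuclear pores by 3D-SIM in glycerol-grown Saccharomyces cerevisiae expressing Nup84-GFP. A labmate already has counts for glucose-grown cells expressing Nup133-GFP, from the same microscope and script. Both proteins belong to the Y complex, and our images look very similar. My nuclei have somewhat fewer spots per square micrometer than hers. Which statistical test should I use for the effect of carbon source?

No test can separate carbon source from marker here, because they changed together. Even equally bright members of one subcomplex can yield consistently different counts. Grow the Nup84-GFP strain in both media and image stage-matched cells in the same session. Divide every density by that session's glucose mean, repeat with independent cultures, and report the ratios. For confirmation, give Nup133-GFP its own glucose baseline and see whether the two strains' ratios agree. This marker effect is known from limited fission yeast work, so image both strains together in glucose several times to gauge it in your species.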